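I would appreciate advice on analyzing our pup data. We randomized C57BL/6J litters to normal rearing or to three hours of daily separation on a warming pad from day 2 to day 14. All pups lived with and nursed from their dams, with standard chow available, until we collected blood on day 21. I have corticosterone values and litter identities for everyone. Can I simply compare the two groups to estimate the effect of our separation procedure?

Yes, you can. Diet complicates this comparison when separated pups are weaned early onto a low-protein, vitamin-free recovery gel, which can lower weight and raise corticosterone where moistened chow may not. Your pups all had their dams and ordinary chow until sampling, so there is no weaning diet to disentangle and no need for extra feeding groups. Calculate one mean per litter, compare the groups with Welch's t-test, and report the difference with its 95% confidence interval. Interpret that as the effect of your separation procedure on day 21 corticosterone.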